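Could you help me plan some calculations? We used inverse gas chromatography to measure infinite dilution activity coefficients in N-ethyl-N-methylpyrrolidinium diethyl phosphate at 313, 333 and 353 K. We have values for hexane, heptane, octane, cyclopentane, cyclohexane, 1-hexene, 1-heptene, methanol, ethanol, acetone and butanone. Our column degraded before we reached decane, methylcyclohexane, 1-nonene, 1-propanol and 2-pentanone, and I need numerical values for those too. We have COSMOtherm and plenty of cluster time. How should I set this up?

Your values come from retention: a solute that is poorly accommodated by the liquid elutes early for its volatility and has a large γ∞. COSMO-RS estimates the same quantity by passing computed surface charges through a fitted interaction model. That model probably limits the accuracy, so spending more cluster time changes the bias without reliably shrinking it.

Choose the level by solute family, and include the cheapest. Start with BP-SVP-AM1 for your three missing hydrocarbons. In diethyl phosphate liquids it tends to come closest, though it runs low. BP-TZVP runs lower still, while BP-TZVPD-FINE can put alkanes about ten times too high, with long chains like decane faring worst. For propanol and pentanone, start with FINE, which handles alcohols, ketones and ethers well.

Experience differs between laboratories, so check these choices on your eleven measured solutes.

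1. Generate the solutes and both ions at all three levels, each matched to its parametrization. BP-SVP-AM1 needs AM1 geometries followed by BP/SVP COSMO single points.
2. Calculate γ∞ at your three temperatures. If the ions are separate components, halve the results to reach the experimental ion-pair basis, unless the software already has.
3. Calculate d = ln(predicted/measured) for every point. For each family and level, report mean(d) and the root mean square, √mean(d²).
4. Predict each missing solute at the level with the smallest root mean square for its family. Percentage errors would favor low predictions, whose error cannot exceed 100%. Correct ranking is no test either, because it can survive a tenfold error.
5. Compare predicted and measured slopes of ln γ∞ against 1/T, since even the sign can be wrong.

Keep your measurements wherever you have them. Label the five additions as predictions, state each family's bias, and allow roughly a factor of two on the hydrocarbons.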